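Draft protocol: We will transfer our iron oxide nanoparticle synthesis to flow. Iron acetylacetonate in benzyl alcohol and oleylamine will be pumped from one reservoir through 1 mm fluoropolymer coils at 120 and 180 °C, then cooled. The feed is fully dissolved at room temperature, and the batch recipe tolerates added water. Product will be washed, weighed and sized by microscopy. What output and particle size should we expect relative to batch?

Comments: Undissolved precursor jamming the pump is the obvious fear, but your feed is a true solution.

The solid that matters appears later, within a continuous liquid touching the walls of a confined passage. Particles born in those conditions can attach and build up until flow stops. Your iron oxide may do so in the hotter coil, giving a dwindling output that could be mistaken for poor conversion.

Ceria made in these solvents clogs such tubing, and the cure is to co-feed water and let it boil. Steam probably pushes the reacting droplets through. That gives about twenty times the output of a small batch, with crystals of similar shape and twice the diameter. Neither figure can be promised for iron oxide, and both the blockage and the cure need checking, but your recipe's water tolerance makes a trial reasonable.

1. Join precursor at 2 mL/min with water at 1.5 mL/min in an unheated T-fitting.
2. Start with 3 m for each heated stage and 3 m for cooling.
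3. Fit no back-pressure regulator. Secure the outlet in a vented receiver behind a hood shield.
4. Time a tracer through the line, and adjust heated length according to yield.
5. Compare oxide phase and size with a batch control.
6. Weigh the product from successive timed fractions, which should match if the channel is staying clear.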